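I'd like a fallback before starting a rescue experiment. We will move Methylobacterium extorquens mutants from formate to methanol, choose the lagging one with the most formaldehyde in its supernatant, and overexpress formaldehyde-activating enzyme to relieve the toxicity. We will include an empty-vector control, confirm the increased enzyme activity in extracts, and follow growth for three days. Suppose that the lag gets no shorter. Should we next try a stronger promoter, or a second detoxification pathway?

Most people would suspect an inactive construct, but your activity measurements will already have dealt with that.

I would go back to how the strain is chosen, because you are inferring too much of something in the cell from plenty of it beyond the cell. Cells give up a metabolite when it piles up, but also when they are bad at keeping it. Picking the highest external value can select either defect.

Your chosen mutant might thus have no internal surplus for the enzyme to remove. You would read the failed rescue as insufficient detoxification, and each further construct would chase the same mistaken diagnosis. In M. extorquens, a long lag and severalfold higher formaldehyde release are quite compatible with a normal internal concentration and full viability.

Your next experiment, or better still your first, should measure that concentration. Inoculate wild type, the empty-vector mutant and the overexpressing mutant at around OD600 0.2, so that you have biomass even without growth. Every two to three hours, plate for survivors and pellet 5 mL. Draw off all the liquid for Nash and formate assays, bead-beat the cells in a measured volume of buffer, and use Purpald to find the formaldehyde per unit of cell volume.

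If the empty-vector mutant matches wild type inside and stays viable while shedding formaldehyde and formate, investigate carbon loss, although the pattern alone won't prove it. Periplasmic oxidation by lanthanide-dependent ExaF may still help such a strain, but blame unrelieved toxicity only if internal formaldehyde remains high and viability falls despite the first construct.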